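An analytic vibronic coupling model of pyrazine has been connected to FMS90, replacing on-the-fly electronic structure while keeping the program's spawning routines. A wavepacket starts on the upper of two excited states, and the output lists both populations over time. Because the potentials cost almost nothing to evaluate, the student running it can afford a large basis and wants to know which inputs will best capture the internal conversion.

Computed transfer comes from amplitude flowing into accepted child Gaussians. Let P be a child's absolute overlap with its parent at spawning, and let R be its largest absolute overlap with existing functions after back-propagation. Resemblance requires P > omax, while nonredundancy requires R < omax. Together these give

R < omax < P.

As omax approaches one, few children satisfy the right inequality. As it approaches zero, the left becomes restrictive. Hence increasing omax cannot systematically complete the basis, and both 0.9 and 0.1 can suppress transfer. Choose 0.4–0.6. That interval is empirical, so compare populations across it.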